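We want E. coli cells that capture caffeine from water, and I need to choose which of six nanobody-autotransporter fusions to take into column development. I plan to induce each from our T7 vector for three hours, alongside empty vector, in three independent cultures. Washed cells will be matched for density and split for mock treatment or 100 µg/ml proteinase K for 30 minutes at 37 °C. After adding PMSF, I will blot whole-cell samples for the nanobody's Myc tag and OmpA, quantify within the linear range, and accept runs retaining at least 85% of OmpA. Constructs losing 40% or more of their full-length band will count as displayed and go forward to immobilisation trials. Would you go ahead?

Much of this is well controlled. OmpA has a protease-sensitive periplasmic domain, so it is a reasonable reporter of outer membrane damage. It should also reveal substantial digestion during lysis if PMSF leaves some enzyme active. The mock incubation accounts for spontaneous turnover, and empty vector identifies stray Myc bands. Inclusion bodies could make a construct look poorly displayed, but are unlikely to produce a false pass.

The weakness is that OmpA and your fusion need not come from the same cells. Every cell contributes OmpA, whereas three hours of T7-driven membrane protein expression can leave a mixture of heavy producers and cells making little or nothing. The heavy producers are also the most likely to have leaky envelopes. If a tenth of the cells were permeable and held half of the full-length fusion in a digestible form, you could lose 50% of the Myc band while retaining 90% of OmpA. That construct would pass both criteria with no nanobody on any intact cell's surface.

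I cannot say that your cultures will be this uneven, but it is plausible enough to affect the choice, and it would favour the most toxic constructs. Replicate cultures would probably reproduce the error, and the empty vector cells would not experience the same stress. Tightening the OmpA limit would help little, because blots resolve small losses poorly.

I would go ahead, but make advancement depend also on staining unfixed cells from the same cultures with fluorescent anti-Myc and propidium iodide. Read them by flow cytometry, setting the Myc gate on empty vector cells. Among constructs that pass the blot, take forward the one with the strongest surface signal across its dye-excluding cells, and drop any whose signal is largely confined to permeable ones.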